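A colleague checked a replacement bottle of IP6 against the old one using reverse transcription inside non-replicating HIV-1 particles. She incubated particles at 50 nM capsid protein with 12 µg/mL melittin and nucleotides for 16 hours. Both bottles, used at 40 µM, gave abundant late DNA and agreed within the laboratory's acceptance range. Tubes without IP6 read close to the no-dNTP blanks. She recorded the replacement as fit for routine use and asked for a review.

Late DNA reports on IP6 only when the cores need the supplement. With sparse melittin, below about 2.5 µg/mL at this input, they may not, possibly because surviving membrane shelters them. Evidence for that effect is slim, but it could let an inactive bottle pass, and would call for titrating melittin with and without IP6. She used 12 µg/mL, however, and her unsupplemented tubes were near background. Her assay plainly depends on IP6, so the comparison stands. Approve the bottle for use at 40 µM.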